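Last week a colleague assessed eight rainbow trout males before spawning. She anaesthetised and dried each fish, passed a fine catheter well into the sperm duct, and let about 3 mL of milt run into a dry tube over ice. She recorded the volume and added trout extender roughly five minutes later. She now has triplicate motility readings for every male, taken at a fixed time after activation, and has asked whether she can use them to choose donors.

Her procedure is sound. The step worth examining is the wait before dilution, because it can be costly in fish such as Senegalese sole. Their tiny yields are pressed out through a narrow pore, almost always with urine, which appears to activate the sperm early. Such milt should be drawn straight into a syringe already holding extender, since even a few minutes undiluted reduces motility and storage life.

Her milt, however, came through a catheter seated in the sperm duct, so it bypassed the urine. Trout sperm stay inactive in their own seminal fluid, and five chilled minutes gives no reason to distrust the readings. Collecting dry also let her measure each volume directly.

She should average the three readings for each male, reject any with little or no movement, and choose donors from the best of the rest. Any milt that is stored should be retested before it goes onto eggs. She can collect the next group in the same way.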